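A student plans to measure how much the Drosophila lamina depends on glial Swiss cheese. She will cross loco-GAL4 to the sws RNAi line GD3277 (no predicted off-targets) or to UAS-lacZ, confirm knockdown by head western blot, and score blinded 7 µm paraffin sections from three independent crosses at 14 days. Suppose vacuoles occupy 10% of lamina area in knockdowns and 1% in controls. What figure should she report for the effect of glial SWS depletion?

The subtraction assumes that knockdown and control flies differ only in glial SWS. Both carry loco-GAL4 and a UAS transgene, so driver effects are shared, as are age and sectioning. What remains is the hairpin itself, the background of its stock, and any unequal response to processing.

The hairpin could silence another gene, and UAS-lacZ would not cancel this because it makes no double-stranded RNA. However, GD3277 has no predicted off-targets, and glial damage with vacuolation is an established consequence of losing sws. To overturn the reading, an unpredicted target or a background variant acting in one copy would have to produce much of a tenfold rise in the same phenotype. That is possible but unlikely. Rescue with RNAi-insensitive SWS would strengthen the attribution, but nothing here justifies discounting the figure.

Processing errors might also fail to cancel, since damaged tissue can shrink or tear more than healthy tissue. Yet the controls put ordinary artefacts and spontaneous vacuoles together at only 1%. Even if that background doubled in knockdowns, the excess would fall only from nine points to eight.

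Finally, the western blot samples whole heads, where neurons continue to make SWS. A modest fall in the band could therefore accompany strong glial depletion. This limits what can be said about the degree of knockdown, but it does not alter the measured vacuole area, which should not be rescaled by the blot.

She should report that glial SWS knockdown increases the vacuolated share of the lamina by 9 percentage points at 14 days, from 1% to 10%, or tenfold, with a confidence interval reflecting the three crosses. The absolute difference is the better headline figure because the ratio is sensitive to the small control value.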